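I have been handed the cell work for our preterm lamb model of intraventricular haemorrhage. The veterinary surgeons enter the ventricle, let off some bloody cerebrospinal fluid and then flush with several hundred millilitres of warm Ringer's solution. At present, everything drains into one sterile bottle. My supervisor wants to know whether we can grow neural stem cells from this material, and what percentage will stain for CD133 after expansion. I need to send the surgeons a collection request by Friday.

In human preterm infants, bloody fluid taken before irrigation grows into cultures over twice as rich in CD133-positive cells as those from the washings. Perhaps shed cells collect in the standing fluid and leave with the first draw, though that explanation is untested. Spinning down our whole bottle would therefore probably cost me purity, and I cannot count on stem cell medium to restore it.

I will ask for a gently drawn syringe, capped before any Ringer's solution goes in. I will spin it alone at 370 × g for 10 minutes, plate the pellet with its red cells on Matrigel in neural stem cell medium containing EGF, FGF2 and LIF, and feed it after 24–48 hours. The flush gets its own flask.

The human evidence is slight, and I do not know that lambs behave similarly. I need to confirm that our antibody recognises sheep CD133, then stain both cultures from each lamb at passage 3, checking SOX2 and nestin too. Once the fluids share a bottle, that check becomes impossible.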